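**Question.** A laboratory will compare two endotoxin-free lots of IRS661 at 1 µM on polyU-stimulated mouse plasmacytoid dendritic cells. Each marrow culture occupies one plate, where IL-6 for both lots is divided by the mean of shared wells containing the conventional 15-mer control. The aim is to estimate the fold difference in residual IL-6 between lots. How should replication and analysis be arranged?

**Model answer.** Unequal endotoxin contamination is the obvious concern, but both lots are free of it.

The values also depend on a presumed inert reference, whose own activity could bias them. Indeed, the 15-mer can induce IL-6 and IFN-α alone and heighten polyU-driven IL-6, despite seeming inert on agonist-driven IFN-α. Measuring absolute inhibition would call for an equimolar scramble, tested for stimulation and suppression on every readout, including without agonist.

Here, however, the shared denominator cancels when one lot is divided by the other. Keep the existing control. Run both lots on several independent cultures, average the technical replicates, and calculate one log ratio per culture. Report the back-transformed mean with its confidence interval.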